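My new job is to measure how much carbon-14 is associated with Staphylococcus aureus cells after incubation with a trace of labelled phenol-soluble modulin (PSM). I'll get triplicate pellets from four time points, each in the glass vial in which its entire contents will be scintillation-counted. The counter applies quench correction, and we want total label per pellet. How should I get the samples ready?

Ordinarily I would digest the cells, but breaking a sample open and then claiming a total makes me pause. Targets can attach to the wreckage and disappear when it is cleaned away. In HPLC work, lysing S. aureus before CHAPS extraction gives less PSM than washing intact cells, perhaps because released proteins or lipids take peptide with them during clearing. That is why surface PSMs are extracted from whole cells, and why a cleared lysate isn't a total.

For label to go missing, however, something has to leave the vial. Here there is no clearing spin, filter or transfer after digestion. Peptide that binds a lipid still contains its carbon-14 and still goes into the counter.

I'll use the ordinary method, then. I'll dissolve each pellet in its vial with tissue solubiliser, add a compatible cocktail, count, and report total cell-associated label.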